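Screening engineered cell clones is meant to find those in which an introduced protein works. With the self-repressing clock protein CRY1, working clones can contain less total protein than their parents, possibly through feedback. Demanding an increase discards them. More generally, a test built on the expected appearance of success rejects successes that look different.

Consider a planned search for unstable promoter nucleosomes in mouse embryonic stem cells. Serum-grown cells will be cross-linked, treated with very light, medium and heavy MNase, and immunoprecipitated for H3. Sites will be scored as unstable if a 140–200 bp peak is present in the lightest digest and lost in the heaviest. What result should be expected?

The starting peak, like the rise in CRY1, is a credential that true cases may lack, although for an unrelated reason. In fly and yeast chromatin, fragile nucleosomes are already cut shorter by the lightest digestion. If mouse particles behave similarly, this search will find too few, and their promoters will appear depleted throughout.

That suspicion can be tested in the same libraries, provided that short inserts are retained. Make a separate track of fragments under 140 bp for each digest, scaled to that size class's total. An all-size track is no substitute, because intact particles dominate it. A fragile nucleosome should appear as a peak in the lightest digest's short track, within the mononucleosomal trough, and should weaken at the two higher doses.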